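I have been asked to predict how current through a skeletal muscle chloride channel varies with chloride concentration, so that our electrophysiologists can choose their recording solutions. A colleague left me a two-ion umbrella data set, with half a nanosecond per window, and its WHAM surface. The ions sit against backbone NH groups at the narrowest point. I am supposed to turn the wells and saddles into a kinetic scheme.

My curve depends on whether the scheme includes a two-ion state, and a barrier error of 1.4 kcal/mol changes a rate about tenfold. So the surface comes first.

Those NH groups may move when their side chains rotate, even side chains buried away from chloride. Half a nanosecond could leave such rotations unequilibrated and wipe out a well, however smooth the surface looks. I don't know that this happens here, so I'll plot each lining residue's torsions across the windows.

If one seldom switches or tracks occupancy, I'll redo the surface for each rotamer, holding it with the same gentle restraint throughout and keeping the WHAM runs apart. Then I'll scan that torsion's free energy with no chloride, one at either site, and two, starting from each rotamer to test convergence. Whichever rotamer stabilizes the pair should gain population when the pair is present.

I can't compare raw heights between those surfaces. I'll remove the restraint bias and align them using rotamer populations at one reference ion configuration. Only then will I choose states and estimate rates.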